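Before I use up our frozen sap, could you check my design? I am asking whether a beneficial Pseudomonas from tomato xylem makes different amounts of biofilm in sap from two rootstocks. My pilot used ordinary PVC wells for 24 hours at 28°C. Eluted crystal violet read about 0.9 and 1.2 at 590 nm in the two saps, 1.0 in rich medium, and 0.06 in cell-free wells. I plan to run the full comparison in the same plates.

Your plates are suitable. Some xylem bacteria stain well in rich medium yet barely attach to bare plastic in sap, and then a coating that mimics the vessel wall should be tried. Yours stains about as strongly in either sap as in rich medium, far above the blanks, so there is no missing signal to recover.

Use sap from several plants of each rootstock and at least three independent cultures. Distribute both rootstocks across every plate, with cell-free wells for each sap. Start at OD600 0.1, keep your incubation, and record final growth.

Empty the wells, stain for 25 minutes with 1% crystal violet, and wash three times. Elute in 200 µL of 95% ethanol, read at 590 nm within the reader's linear range, and subtract the matching blanks.

Average technical wells and estimate the rootstock difference with a confidence interval, treating plants as replicates and culture runs as blocks. Present growth alongside it, so readers can judge whether more biofilm simply accompanies more cells, and describe the result as static biofilm on PVC.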